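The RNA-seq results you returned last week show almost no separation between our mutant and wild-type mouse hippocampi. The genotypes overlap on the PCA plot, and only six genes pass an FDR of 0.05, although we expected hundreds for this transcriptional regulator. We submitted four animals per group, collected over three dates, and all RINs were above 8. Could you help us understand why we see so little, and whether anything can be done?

The likeliest explanation is a modest effect masked by collection date, sex or dissection differences, with only four animals per group. Your RINs argue against degradation.

First, we should verify each genotype from reads at the mutation, since one swap could erase the result. Next, we should colour the PCA by date and sex, check choroid plexus markers such as Ttr, and refit with date as a covariate, provided the genotypes shared dates. Ranked gene set testing may reveal coordinated small shifts. Please send the allele details and each animal's date, sex, age and litter. If it's a splice-site allele, hippocampus may retain protein even if other tissues lack it, so I'd check junction reads and blot hippocampus, ideally beside a validated deletion null.

If little changes, the effect may be small, cell-specific or dependent on stimulation. I'd then use eight or so animals per group, balanced across dates, or sorted nuclei if the regulator is confined to particular cells.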